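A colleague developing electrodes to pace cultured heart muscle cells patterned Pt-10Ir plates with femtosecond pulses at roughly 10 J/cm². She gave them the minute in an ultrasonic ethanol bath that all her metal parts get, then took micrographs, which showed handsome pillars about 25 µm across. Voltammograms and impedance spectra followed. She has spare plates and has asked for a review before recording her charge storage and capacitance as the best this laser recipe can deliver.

Every micrograph was taken after the bath. On this texture, a minute of sonication can snap off structures as large as 5–10 µm, yet leave pillars that look complete. Charge storage and capacitance fall with the lost surface, so her figures probably undersell the recipe. Showing that longer baths change nothing would not help, because the damage may already be done.

The redeposited nanoparticles do have to go, since they detach during cycling. A CO₂-snow jet gives comparable stability and generally better performance, while taking smaller pieces, up to 2–4 µm. I recommend repeating the work on fresh plates.

1. Clamp each plate and aim the nozzle at the laser spot, about 30° to the stage.

2. Try spraying both after each segment and during lasing. Simultaneous spraying can perform better at her fluence, but it smooths one side of the pillars and costs roughly 16% of the fluence, so measure the energy passing through the jet.

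3. Photograph the same places before and after spraying at about 1,000×, 5,000× and 20,000×. Measure what disappears, and keep the gentlest distance and duration that remove the nanoparticles. Simultaneous spraying needs separate comparison plates.

4. Cycle at least three plates per condition, including uncleaned ones, 45 times in phosphate-buffered saline at 50 mV/s between −0.6 and 0.8 V against Ag/AgCl.

5. Accept surfaces that change much less during cycling than the uncleaned plates. Compare images directly, because these pillars are too deep for dependable height reconstruction. Gray patches may be dried saline.

6. Choose among those surfaces by charge storage, ∫|I|dt over one cycle divided by geometric area, and by Randles-fit capacitance per area. Impedance at 1 kHz will barely distinguish them.

Support for this advice is limited to brief saline testing, so she should include a sonicated group to measure her own penalty and check durability in culture separately.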